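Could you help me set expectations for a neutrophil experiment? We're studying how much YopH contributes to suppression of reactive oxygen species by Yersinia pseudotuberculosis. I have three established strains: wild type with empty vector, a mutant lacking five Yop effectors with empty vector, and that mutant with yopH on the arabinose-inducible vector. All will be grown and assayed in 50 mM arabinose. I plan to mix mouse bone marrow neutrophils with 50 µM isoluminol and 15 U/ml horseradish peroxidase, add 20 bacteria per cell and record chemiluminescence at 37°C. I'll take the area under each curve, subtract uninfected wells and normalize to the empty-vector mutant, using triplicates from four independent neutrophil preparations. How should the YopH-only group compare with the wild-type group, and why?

Let's start with what makes the light. Isoluminol and peroxidase stay largely outside cells, so we are reading extracellular oxidants from the neutrophil NADPH oxidase. The bacteria provide the stimulus, largely through adhesins engaging integrins. That pathway depends on tyrosine phosphorylation of proteins such as Syk, SLP-76 and PLCγ2, and YopH is a fast tyrosine phosphatase that shuts it down.

Could something else dim the signal? Bacterial catalase and superoxide dismutase can consume oxidants, and 50 mM arabinose adds some osmotic load. However, all three groups have the same sugar, bacterial dose and strain background, so these effects should largely cancel. YopH also blocks uptake, but keeping bacteria outside would hardly conceal an ongoing burst from an extracellular probe. If YopH did nothing, we would see a full burst, near 100% of the empty-vector mutant.

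Could induction exaggerate its effect? Plasmid expression and the absence of competing effectors may increase delivery. To mislead us qualitatively, though, native delivery would have to be too low to interrupt this pathway. YopH is normally abundant, highly active and delivered right where the receptors are signalling, so that is unlikely. Extra protein may deepen the inhibition somewhat, and a blot of translocated YopH would tell us whether the doses are comparable.

We should therefore expect the YopH-only group to be strongly suppressed, close to wild type or slightly above it. With the empty-vector mutant at 100%, rough expectations are 10–30% for wild type and 15–45% for YopH alone. Any gap would probably reflect the other effectors, especially YopE, which inactivates the Rac needed by the oxidase. That result would show that YopH is sufficient for most of the suppression under these conditions. Because the effectors overlap, asking how much it is required would take a single yopH deletion.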